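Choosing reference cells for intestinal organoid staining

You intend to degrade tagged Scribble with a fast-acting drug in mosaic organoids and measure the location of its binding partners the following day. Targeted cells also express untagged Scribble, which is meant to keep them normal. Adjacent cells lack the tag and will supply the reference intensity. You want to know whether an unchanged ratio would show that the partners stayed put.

It would not. In fly wings, trapping tagged Dishevelled frees Prickle despite an untagged copy, even in distal untargeted neighbors. After cleavage, the release lasts under an hour. Whether loosened complexes or induction heat contributes there, Scribble needs the same check.

Fix immediately after clearance and an hour later. Stain several partners inside patches and outward on each side, against untreated, drug-only and degradation-machinery-without-target organoids. Reject the rescue if partners move in targeted cells, and switch to separate reference organoids if they move in neighbors.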